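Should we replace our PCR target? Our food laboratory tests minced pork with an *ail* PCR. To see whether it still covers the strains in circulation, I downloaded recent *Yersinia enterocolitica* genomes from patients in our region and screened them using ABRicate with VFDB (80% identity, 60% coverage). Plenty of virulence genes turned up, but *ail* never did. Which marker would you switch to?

Keep your assay until you have tested the genome search. That screen can miss all *Y. enterocolitica ail* carriers even though it detects other virulence genes and *ail* in *Y. pseudotuberculosis*. Reference divergence is suspected but unconfirmed. Check your installation by screening a PCR-confirmed *Y. enterocolitica* carrier's genome with the same command. A miss there means your result gives no grounds for changing targets. Then annotate the downloaded genomes with Bakta and confirm candidates by alignment to this species' own *ail*. Judge your assay's coverage by checking its primers against those recovered genes.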